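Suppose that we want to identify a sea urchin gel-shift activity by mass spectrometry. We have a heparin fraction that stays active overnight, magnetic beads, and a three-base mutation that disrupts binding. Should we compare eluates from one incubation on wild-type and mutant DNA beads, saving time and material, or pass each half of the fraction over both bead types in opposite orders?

A scarce molecule is about to meet a large surface in the company of abundant ones. Such surfaces offer so many weak contacts that being retained is poor proof of recognition. Microtubules, for example, can cling to the plastic film of a microscope grid and appear bound to particles that merely lie beside them.

Here the surface is the DNA-coated bead. Incidental proteins may swamp the wild-type list, while a little true factor on the mutant beads could get it rejected as background.

Choose the crossed route, which preclears both halves and depletes the control of factor. With DNA loading matched and poly(dI-dC) competitor titrated, incubate one half with mutant beads and the other with wild-type beads for about an hour in the cold. Transfer each supernatant to fresh beads of the opposite type, incubate, wash identically and elute with salt steps.

Support comes from one fly factor, so check by gel shift that the urchin activity remains in the first mutant-bead supernatant and largely leaves the wild-type one. Then submit the active final eluate with its matching control, and rank candidates by spectral counts and distinct peptides.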